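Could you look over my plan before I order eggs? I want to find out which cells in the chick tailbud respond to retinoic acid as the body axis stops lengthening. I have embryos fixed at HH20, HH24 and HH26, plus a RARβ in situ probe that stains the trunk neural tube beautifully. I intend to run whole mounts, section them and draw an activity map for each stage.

Base the map on Crabp2. RARβ stains the late tailbud weakly even while retinoic acid (RA) is signalling there, so you would mark responding cells as inactive. Your trunk signal establishes only that the probe works. Crabp2 has DR1/DR2 response elements where RARβ has DR5, a plausible but unproven reason for the difference.

1. Make an antisense probe from the roughly 414-base Crabp2 coding region with short flanks, confirming that the template is not Crabp1.
2. Use the new eggs to test it locally. Culture matched HH19-22 tailbuds for 24 hours with vehicle, RAR and RXR antagonists (5 µM), disulfiram (1-10 µM) or all-trans RA (100 nM), and develop the stains together. Both blocking treatments should reduce staining, and RA should increase it. The reductions matter most, because they tie normal expression to RA.
3. Stain siblings for Raldh2 and Cyp26a to locate synthesis and breakdown.
4. In sagittal and transverse sections, score mesoderm progenitors and the neural and notochord parts of the chordoneural hinge separately.

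The supporting evidence is qualitative and limited, so keep those controls and avoid inferring concentrations.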